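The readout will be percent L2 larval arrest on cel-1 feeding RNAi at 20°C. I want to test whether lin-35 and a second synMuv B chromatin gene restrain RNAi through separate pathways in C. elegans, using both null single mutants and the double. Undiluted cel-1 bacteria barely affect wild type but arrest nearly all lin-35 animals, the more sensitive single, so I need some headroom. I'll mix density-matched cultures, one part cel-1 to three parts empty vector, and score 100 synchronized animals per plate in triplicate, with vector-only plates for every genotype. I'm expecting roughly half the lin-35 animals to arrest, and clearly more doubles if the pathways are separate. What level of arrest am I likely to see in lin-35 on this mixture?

I have one reference point for lin-35, which is nearly complete arrest on undiluted bacteria. My mixture supplies a quarter of that dose, and nothing yet ties a quarter dose to half arrest. Density matching should make the starting ratio reliable, but it says nothing about the response.

Arrest is a threshold outcome. A larva stops at L2 only if capping enzyme falls far enough, early enough, and one that merely slows down scores as unaffected. Wild type barely responds at full strength, and even lin-35 has a few escapers, so I have no evidence of dose to spare. If full strength gives 95% arrest, the odds are 19 to 1. Odds that scale with the square of dose would give about 54% on my mixture, but the cube gives 23% and the fourth power 7%. Starting from 90%, those become 36%, 12% and 3%. Getting half therefore needs a fairly gentle curve or a well-saturated starting point, whereas a threshold in synchronized, genetically identical animals should be steep.

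Would a low value matter? A strongly arrested double would still be informative, but if all three mutants sit near the floor, I could miss real enhancement and wrongly infer a shared pathway. Vector-only plates will reveal arrest caused by the genotypes themselves, and 300 animals give a counting error of about three percentage points at most, but neither rescues a dose that is too weak.

I expect lin-35 arrest well below half, plausibly around 10% or less, though one point cannot fix the number. I'll first run lin-35 on 100%, 75%, 50% and 25% cel-1 bacteria, then compare the genotypes at whichever mixture gives closest to half arrest.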